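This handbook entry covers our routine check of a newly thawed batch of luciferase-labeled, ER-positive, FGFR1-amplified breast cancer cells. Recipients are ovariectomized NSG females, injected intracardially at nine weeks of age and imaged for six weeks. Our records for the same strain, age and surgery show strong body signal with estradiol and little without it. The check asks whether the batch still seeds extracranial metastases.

1. Confirm the recipients' age. Mice older than a year can support widespread metastases without estradiol, even after ovariectomy, which makes rates from young animals misleading. These recipients are nine weeks old and match our records, so the usual plan applies.

2. Supply estradiol to the test group, because this line needs it for robust growth in young hosts. Keep unsupplemented mice as the low-growth comparison.

3. Take group sizes from our existing rates, since the hosts are equivalent.

4. Image weekly under standard humane endpoints, and confirm involved organs ex vivo, because body signal alone cannot identify them.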